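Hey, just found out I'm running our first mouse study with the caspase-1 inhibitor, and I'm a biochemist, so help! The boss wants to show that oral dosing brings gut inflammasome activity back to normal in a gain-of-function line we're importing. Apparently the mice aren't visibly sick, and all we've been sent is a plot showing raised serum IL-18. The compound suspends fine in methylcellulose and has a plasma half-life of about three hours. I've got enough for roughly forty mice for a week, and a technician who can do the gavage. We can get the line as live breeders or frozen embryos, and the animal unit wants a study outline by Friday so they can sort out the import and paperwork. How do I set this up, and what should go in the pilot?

Make the first pilot drug-free, because raised serum IL-18 doesn't show that there's a gut difference to correct. Gut flora can raise intestinal IL-18 enough to hide a mild mutation, even between littermates, or be needed for its phenotype.

That affects the import, since embryos acquire your unit's flora while live breeders bring their own. Ask the donor lab now for gut data and health reports, including Tritrichomonas and Helicobacter. I'd take breeders if they have a demonstrated gut phenotype and your unit allows it. Otherwise, choose embryos into clean recipients, reserving some for germ-free foster mothers. Allow four to six months.

Compare about six mutants with six wild-type littermates, matched for age and sex. Measure cleaved IL-18 and gasdermin D in whole ileum and colon, explant IL-18 release, and serum IL-18. If gut values are similarly high, compare the genotypes germ-free alongside normally housed groups. Wild-type IL-18 should nearly disappear while the mutants' may persist, but confirm that in your line before dosing. This adds months and needs sterile compound and gavage. Antibiotics are quicker but incomplete, so a negative result is inconclusive. If both are low, try a mild challenge, though it may raise both equally. Put all three options in Friday's paperwork.

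Next, use about twelve mutants for a short study at two doses, sampling plasma and gut at two and twelve hours. With that half-life, expect at least twice-daily gavage, at 5 to 10 mL/kg, and check that your compound budget allows for it.

Then, under the conditions that separated them, run both genotypes on vehicle or drug for a week, provisionally eight to ten per group, adjusted from the pilot. Randomize within cages, weigh daily, choose one primary gut readout beforehand, and harvest blinded at a fixed time after dosing.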